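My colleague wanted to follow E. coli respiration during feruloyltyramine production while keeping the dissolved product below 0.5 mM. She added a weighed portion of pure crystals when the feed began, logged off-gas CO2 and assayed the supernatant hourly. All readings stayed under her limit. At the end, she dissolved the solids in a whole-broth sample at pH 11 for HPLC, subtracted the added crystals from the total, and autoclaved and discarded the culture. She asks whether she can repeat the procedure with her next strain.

Yes, she can repeat it as written. Seeding causes trouble when the precipitate must be collected on a coarse filter, because seeded broth can clog it. Her cultures are assayed and discarded, so no cake ever has to drain. Her aim is to limit dissolved product, and adding crystals at feed start is the usual way to do that. Dissolving the solids before HPLC and subtracting the seed also gives the correct amount produced. She should keep the same dose and continue the hourly checks with the next strain.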